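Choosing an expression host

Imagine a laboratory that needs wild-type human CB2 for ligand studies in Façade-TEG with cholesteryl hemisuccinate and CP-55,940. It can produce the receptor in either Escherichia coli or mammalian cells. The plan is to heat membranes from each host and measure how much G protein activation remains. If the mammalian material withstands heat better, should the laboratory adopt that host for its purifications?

Heat-inactivation data arise because warming progressively disables receptors, leaving fewer to activate G protein. Aliquots are heated, cooled on ice and assayed, and each reading is divided by that of an unheated sample. The resulting fraction describes the receptor in the surroundings where it was heated.

Those surroundings can change a choice among CB2 tail cysteine mutants. Serine at the palmitoylated position appears benign in membranes but is very damaging in Façade-TEG with cholesteryl hemisuccinate, whereas a nearby substitution hurts in membranes and matters little after purification. Such mutants must be ranked in the detergent in which they will be used.

This laboratory, however, is comparing the wild-type receptor from two hosts. For that comparison the formats agree: mammalian CB2 is more stable than bacterial CB2 both in membranes and when purified in this detergent with CP-55,940. The ordinary reading of the membrane result is therefore correct. The laboratory should use the same ligand, heating protocol and assay for both membrane samples and, given the expected advantage, proceed with mammalian expression.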